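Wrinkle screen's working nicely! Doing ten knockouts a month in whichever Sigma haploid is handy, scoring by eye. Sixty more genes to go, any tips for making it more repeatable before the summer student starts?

The biggest gain is to settle on one frozen parent of one mating type, such as MLY41a, with RIM15 confirmed intact by sequencing. Its partner MLY40α carries a RIM15 stop (1216G>T) that barely changes wrinkling alone but makes weak deletions like tpk2Δ and mga1Δ look strong, so parental controls won't catch it. MATα can also wrinkle slightly less regardless of RIM15.

Record which parent each existing knockout came from and sequence those parents' RIM15. Treat knockouts carrying the stop as double mutants, and remake the hits in your chosen parent.

Then fix the conditions, for example 25 ml plates dried for two days, 3 µl spots at OD600 1, even spacing, and the same temperature, agar lot and scoring day. Put the parent and a smooth control such as flo11Δ on every plate, and test two independent, PCR-verified transformants per gene on two separate days.

Scoring by eye is fine if you use coded photographs with fixed lighting. Make a 0 to 4 reference sheet from your current mutants, and have the student rerun ten of them blind as their first job.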